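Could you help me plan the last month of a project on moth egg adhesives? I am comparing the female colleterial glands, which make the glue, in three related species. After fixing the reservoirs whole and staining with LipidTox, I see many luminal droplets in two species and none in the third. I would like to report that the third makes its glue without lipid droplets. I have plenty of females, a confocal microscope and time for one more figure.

Spend that figure on showing whether dye can reach the third moth's glue. An intact reservoir may keep stain out even when those of related moths let it in, and more whole reservoirs would simply repeat the error. Treat the species as unresolved until you have stained opened ones. Evidence for this problem is limited and comes from flies, so your own intact and opened samples must show whether it applies.

**In week one, look before staining.** Examine fresh reservoirs from mature, unmated females of all three species by bright-field and differential interference contrast (DIC). Dense droplets in the third would suggest an access problem, though they need not be lipid.

**In week two, do the essential experiment.** Begin with a 20-minute fixation in 4% paraformaldehyde. Leave some reservoirs whole and slit the others, then incubate both sets for one hour in LipidTox diluted 1:50 in PBS. Slit reservoirs from a positive moth as well, so you know that droplets survive the procedure. Check by transmitted light that glue remains, and collect images at the cut edge. Open the wall mechanically, because detergents and solvents could dissolve what you are seeking.

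**In week three, change the dye.** Treat more slit reservoirs with LysoTracker Deep Red, diluted 1:100, for one hour. It is a cross-check on LipidTox and does not itself identify lipid. Make sure it labels droplets in your positive moths, or its silence will tell you nothing.

**In week four, decide.** If the exposed glue contains LipidTox-stained droplets, the trait is present. If neither dye labels it and DIC shows no counterpart to the other moths' droplets, score it absent. If the methods disagree, report it as unknown.

Build the figure from the whole, slit, DIC and second-dye images. Even with a confirmed negative, claim only that neutral lipid structures were undetectable, as the glue might still hold polar or finely dispersed lipid.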